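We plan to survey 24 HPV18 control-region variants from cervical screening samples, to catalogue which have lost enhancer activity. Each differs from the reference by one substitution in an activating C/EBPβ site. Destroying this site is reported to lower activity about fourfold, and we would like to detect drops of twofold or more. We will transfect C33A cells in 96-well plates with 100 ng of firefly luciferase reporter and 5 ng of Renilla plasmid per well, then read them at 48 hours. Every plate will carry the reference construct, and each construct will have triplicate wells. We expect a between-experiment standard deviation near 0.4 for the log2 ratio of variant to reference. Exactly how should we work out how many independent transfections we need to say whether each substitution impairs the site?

What counts as one replicate? I would count a transfection on a separate day, because triplicate wells share cells and reagents. Each day gives one log2 ratio of variant to same-plate reference, after Renilla normalization. The standard deviation of 0.4 already describes that ratio, so I need no extra allowance for the reference.

Which effect should I design for? A single substitution may only partly disable the site, so I would use twofold, or one log2 unit. For 24 comparisons, I would test each mean against zero at a two-sided threshold of 0.05/24, about 0.0021, with 90% power.

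How many does that require? The corresponding normal deviates are 3.08 and 1.28, giving [(3.08 + 1.28) × 0.4/1]² = 3.0. That is too few for a t test with estimated variance. The small-sample correction adds about 3.08²/2 = 4.7, and 3.0 + 4.7 = 7.7 rounds up to eight.

Could Renilla distort the comparison? Promoter competition is possible, but 5 ng is a small dose and the constructs differ by one base, so I would keep it.

Could the DNA preparation mimic impairment? Yes, because differences in supercoiling, purity or measured concentration would follow a construct through every repeat, and Renilla would not reliably correct them.

Does the site actually contribute fourfold in these cells? Nothing stated establishes that. Its contribution depends on the host cell's C/EBPβ and partner factors, and C33A cells may support it poorly, though results in this line differ between labs. If destroying it barely changes the signal, damaging variants would look normal however often I repeated them.

What would I commit to? I would plan eight independent transfections, analyzed by one-sample t tests with confidence intervals, calling a twofold loss excluded only when the interval excludes it. My two precautions are to confirm first that a site-destroyed construct loses well over half its activity in C33A, and to spread the repeats across independent DNA preparations, including the reference. I expect roughly 90% power or slightly better for twofold losses. I am confident in that if 0.4 includes preparation variability, but less sure of the site's strength in this line.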